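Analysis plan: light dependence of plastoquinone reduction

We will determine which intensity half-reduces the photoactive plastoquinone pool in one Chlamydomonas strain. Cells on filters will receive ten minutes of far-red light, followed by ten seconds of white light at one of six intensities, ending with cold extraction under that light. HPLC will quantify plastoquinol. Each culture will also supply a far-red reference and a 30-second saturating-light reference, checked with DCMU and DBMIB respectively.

We will use conventional scaling between the two references. That scaling becomes misleading when Chlamydomonas is illuminated for minutes, because reduction can then extend beyond the pool reached by a short pulse, probably through exchange with stored plastoquinone. Here, white light lasts ten seconds from an oxidized start, which is shorter than the reduced reference itself. Samples and reference therefore probe the same rapidly accessible pool, and no additional storage controls are needed.

For every extract, the plastoquinol signal will be divided by that of an aliquot treated with 5 mM NaBH₄ to give the reduced fraction, F. Photoactive pool reduction will be calculated as 100 × (F − F_ox)/(F_red − F_ox), where F_ox and F_red are that culture's far-red and saturating-light values.

We will plot this percentage against intensity and estimate where the curve crosses 50%. The confidence interval will include variation among cultures and uncertainty in both references. The report will list F, the reference values and the lamp spectrum, and will specify that the estimate applies to ten-second exposures.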